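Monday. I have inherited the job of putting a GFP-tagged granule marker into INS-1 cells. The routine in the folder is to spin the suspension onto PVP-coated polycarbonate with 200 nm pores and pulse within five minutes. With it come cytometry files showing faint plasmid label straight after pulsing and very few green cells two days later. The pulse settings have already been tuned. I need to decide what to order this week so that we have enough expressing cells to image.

The label is already faint at time zero, so my problem is entry. I am tempted to trust the spin to seal cells over the pores, but it may only bring them there. They probably must also stick within my five minutes, and INS-1 cells adhere poorly to both PVP-coated and bare polycarbonate.

I will therefore order alumina coating: about 12 nm, by atomic layer deposition at 90 °C. I expect a large gain. Fibronectin would be easier, but its usefulness after hours of culture does not mean it works in minutes. The evidence against it here is limited, so it can have a place in my pilot.

I will compare old, fibronectin and alumina membranes, each spun at 200g for one minute, with identical pulses and delay, and read the label at once. Since sealing is only the probable mechanism, I will also watch spare membranes for spreading or clumping.

Finally, I will reseed known numbers and count cells and GFP at 48 hours, alongside untreated and DNA-free pulsed controls. Better delivery could cost me cells.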